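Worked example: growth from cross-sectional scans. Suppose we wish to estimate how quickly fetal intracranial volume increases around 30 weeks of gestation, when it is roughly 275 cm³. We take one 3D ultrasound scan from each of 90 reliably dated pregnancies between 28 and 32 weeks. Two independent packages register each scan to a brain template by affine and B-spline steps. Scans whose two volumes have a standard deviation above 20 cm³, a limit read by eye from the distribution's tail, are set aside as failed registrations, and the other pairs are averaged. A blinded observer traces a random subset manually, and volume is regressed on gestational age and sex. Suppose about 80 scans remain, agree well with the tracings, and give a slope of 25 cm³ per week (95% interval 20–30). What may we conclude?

The cutoff deserves a look because it was chosen by eye. A standard deviation of 20 cm³ between two values means a disagreement of about 28 cm³, or 10% of the volume, which is a reasonable sign of failure. It selects on disagreement, so it biases the slope only if the discarded heads are unusually large or small for their age in a way that changes across the window. Even if all ten lay 1.5 weeks from the centre and deviated by 30 cm³ in the most damaging directions, the slope would shift by roughly 4 cm³ per week. Realistic exclusions, or a slightly different threshold, would move it much less.

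Both packages could share a registration error, but agreement with blinded tracings argues against one large enough to matter. Growth also curves with age, though over four weeks a straight line closely approximates the rate at the midpoint.

The result therefore stands. Mean intracranial volume in this population increases by about 25 cm³ per week around 30 weeks (95% interval 20–30), or roughly 9% per week, adjusted for sex. This is a population average and does not describe how growth rates vary among individual fetuses.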